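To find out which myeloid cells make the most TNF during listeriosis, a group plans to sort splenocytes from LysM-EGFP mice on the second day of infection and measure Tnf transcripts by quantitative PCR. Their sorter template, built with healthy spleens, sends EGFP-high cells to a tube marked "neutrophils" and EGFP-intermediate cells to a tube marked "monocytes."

**1. What will the two tubes contain?**

Both will probably contain mixtures. Once Listeria is established in the spleen, expect neutrophils and inflammatory monocytes to glow about equally, because lysozyme promoter activity varies with cell state. Mixing could hide a real difference in Tnf or credit monocyte transcripts to neutrophils.

**2. How should the group sort instead?**

They should leave EGFP out of the gates. From live CD11b-positive cells, they should collect Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as monocytes. Any RNA already collected with the old template should be labeled myelomonocytic unless those gates prove valid.

**3. What would show whether the template is valid on day two?**

Support for the convergence is narrow, so they should record EGFP in the antibody-defined populations from healthy and infected spleens at identical settings. For each mouse, they should overlay the histograms and divide the neutrophil median by the monocyte median. Separated controls alongside overlapping infected peaks, with a ratio near one, rule out the template for this experiment.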